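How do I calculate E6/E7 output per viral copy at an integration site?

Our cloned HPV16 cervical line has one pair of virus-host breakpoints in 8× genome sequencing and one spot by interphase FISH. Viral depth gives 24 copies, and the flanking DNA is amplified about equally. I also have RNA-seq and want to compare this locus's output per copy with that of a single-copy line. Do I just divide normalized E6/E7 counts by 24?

Best answer: Establish the denominator first. A virus-only tandem array could coexist with your virus-host array despite all three observations. It has just two host junctions, easily missed at 8×, and nearby FISH spots merge.

Probe a single-cutter Southern blot for HPV. Multiply 24 by the junction bands' share of the signal to estimate the copies in alternating repeats. Confirm by fiber-FISH with viral and flanking probes, including fibers that carry only virus. Before dividing, compare fusion transcripts with total E6/E7 RNA to check that this locus explains the expression.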